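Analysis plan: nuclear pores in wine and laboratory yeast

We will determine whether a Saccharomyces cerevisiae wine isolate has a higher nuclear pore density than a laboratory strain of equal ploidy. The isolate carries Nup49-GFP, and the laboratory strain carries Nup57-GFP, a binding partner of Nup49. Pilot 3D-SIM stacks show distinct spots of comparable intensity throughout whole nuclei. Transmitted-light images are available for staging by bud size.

Strains. We will first introduce Nup49-GFP into the laboratory background. In fission yeast, even equally bright partner nucleoporins can give persistently different counts, so comparing our existing strains could mistake a labeling effect for a strain difference. That evidence is limited to one species and few replicates. We will therefore measure the offset here by imaging both laboratory derivatives side by side.

Acquisition. Each of four independent experiments will include all three strains. We will analyze unbudded cells with detection settings frozen after visual checks.

Primary outcome. Density will be spot count over convex hull area. Lobed nuclei, which hulls represent poorly, will be tallied separately. Each isolate density will be divided by the mean for laboratory Nup49-GFP cells from the same experiment. We will report the four mean ratios and their spread.

Checks. Background-subtracted fluorescence per area in unreconstructed images will help distinguish altered abundance from clustering. Any effect will be retested with Nup57-GFP in both backgrounds, judging agreement by ratios. Absolute estimates will be corrected for simulated undercounting and labeled with their marker.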